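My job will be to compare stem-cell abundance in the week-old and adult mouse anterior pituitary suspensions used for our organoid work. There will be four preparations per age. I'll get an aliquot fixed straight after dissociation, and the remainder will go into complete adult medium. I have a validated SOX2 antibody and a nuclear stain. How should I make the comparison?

Nonspecific staining would be the first worry, but the antibody is validated.

Two ages and one recipe make me pause, because a common condition can understate whichever group it suits less. Acidic proteins can seem impossible to encase in silica when tried only in the buffer that suits basic ones. Likewise, adult medium suppresses neonatal organoids, so comparing outgrowth calls for a reduced medium too, with RSPO1, EGF, p38 inhibitor and cholera toxin.

But that bias requires living cells growing in the medium, and mine will be fixed before culture. No second medium could change my measurement. I'll stain all the aliquots together, count SOX2-positive nuclei as a fraction of all nuclei, and compare ages using one value per preparation.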